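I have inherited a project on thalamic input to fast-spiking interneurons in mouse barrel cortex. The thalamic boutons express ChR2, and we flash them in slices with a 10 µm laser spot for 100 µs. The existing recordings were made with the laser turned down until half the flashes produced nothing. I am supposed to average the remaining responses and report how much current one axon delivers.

Before averaging, I need to know whether those successes represent normal release. A barely excited terminal can give late, jittery, miniature-sized events, probably because slow depolarization admits less calcium. Even with failures discarded, I could be reporting only about 40% of the unitary current.

So I need a recruitment curve for every bouton. I will raise pulse energy from below threshold, take 80–100 trials per level, and search at least 10 ms after each flash. Then I will plot failures, success amplitude, latency and jitter separately. My estimate will come from the lowest energy where amplitude and failures have both leveled off and timing is tight.

Will more light bring in another axon? Early growth alone would not show that, though a step beyond the plateau would worry me. The small spot has to provide the isolation, so I will move it in 2 µm steps at working energy and require responses to vanish within about one diameter.

Reports of this effect are mixed, and thalamic boutons may differ. My curves will tell me whether the old recordings are usable.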